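An inducible auxin-making gene is meant to show whether the hormone helps plant cells grow into callus. But the gene leaks, and the leak already promotes growth, so comparing induced with uninduced cells can hide the benefit.

Likewise, I read that Pichia yeast strongly secreting a methanol-induced protein can stain just as darkly on a blot without methanol. Probably a trickle of expression accumulates and saturates the stain. Both supposed zeros seem to be low doses.

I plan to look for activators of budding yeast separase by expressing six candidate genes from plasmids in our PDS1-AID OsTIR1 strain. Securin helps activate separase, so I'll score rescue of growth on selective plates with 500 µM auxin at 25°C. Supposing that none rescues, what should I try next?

My auxin plate may be another low dose posing as zero, with surviving securin in place of leaky expression. Here, though, the remainder can reverse the phenotype. The degron can spare 10–20%, which probably activates separase without holding it back. Cells are then sick from too much activity, and I'd be discarding real activators for making things worse.

Switching to pds1Δ won't help, since opposite changes in separase can both sicken it. Before trying more candidates, I'll compare centromeric wild-type ESP1 with empty vector on the same plates. If extra ESP1 worsens growth, I'll rescore, treating auxin-specific harm as possible activation and rescue as possible inhibition. If it rescues, my original scoring stands. If nothing changes, I can't read direction.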